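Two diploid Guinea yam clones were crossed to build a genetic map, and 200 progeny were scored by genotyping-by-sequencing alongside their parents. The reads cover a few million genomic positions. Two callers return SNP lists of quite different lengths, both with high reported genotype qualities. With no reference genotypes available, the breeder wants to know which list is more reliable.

Inheritance predicts a heterozygous fraction, Ho, of 0 for AA×AA, 0.5 for AA×Aa or Aa×Aa, and 1 for AA×aa. Most positions are AA×AA, and one confident false heterozygote makes such a position a SNP. Overcalling therefore accumulates outside shared, segregating markers.

It follows that every reported site needs classifying. Cut Ho at 0.2 and 0.8, and split the middle at minor allele frequency 0.37, between the expected 0.25 and 0.5. Count genotypes impossible under each cross separately, including every minor-allele call below Ho 0.2. Compare callers at quality cutoffs giving equal numbers of middle-class calls.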